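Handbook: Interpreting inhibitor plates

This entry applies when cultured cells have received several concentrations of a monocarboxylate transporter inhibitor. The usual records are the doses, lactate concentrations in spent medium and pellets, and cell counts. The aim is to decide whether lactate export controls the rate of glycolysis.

1. Track intracellular pH at every dose, because slight acidification from drug or medium slows glycolysis, mimicking restricted export.
2. Measure permeability by lactate washout, because dose and pellet lactate cannot supply it. Multiply the initial alkalinization rate by intrinsic buffering capacity, then divide by [H⁺]in[lactate]in.
3. Follow output for about 16 hours, since accumulating lactate can restore efflux.
4. Plot sustained flux against permeability. Flat flux indicates compensation, while proportional decline at constant intracellular pH supports export limitation.
5. Check each line's compensation and lactate tolerance, because published findings are mixed.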